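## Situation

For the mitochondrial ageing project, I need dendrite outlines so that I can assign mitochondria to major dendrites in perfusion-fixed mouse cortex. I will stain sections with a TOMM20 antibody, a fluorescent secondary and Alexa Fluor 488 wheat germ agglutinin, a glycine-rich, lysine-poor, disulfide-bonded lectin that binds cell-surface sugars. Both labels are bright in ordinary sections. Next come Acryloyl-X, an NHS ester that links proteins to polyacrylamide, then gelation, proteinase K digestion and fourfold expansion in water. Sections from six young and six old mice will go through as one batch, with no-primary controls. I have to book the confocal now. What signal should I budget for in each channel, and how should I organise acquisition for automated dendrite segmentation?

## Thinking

Brightness in ordinary sections tells me little until I work out what stays in the gel. Fourfold expansion dilutes fluorophores 64-fold by volume, or 16-fold along a membrane, before any losses. After digestion, a dye survives only if its peptide fragment is still attached to an anchor.

An IgG carries roughly eighty lysines, so the TOMM20 secondary has plenty left for Acryloyl-X after dye labelling. Retaining around half its fluorescence is plausible, giving about one percent of the original volume concentration. Mitochondria concentrate that label into discrete objects, so I expect a dim but usable channel.

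The lectin starts with only a handful of lysines per subunit, and Alexa conjugation normally uses those same amines. Few may remain for anchoring. Could fixation hold it? No, because I add it after fixation. Could sugar binding hold it? That is noncovalent, and the glycoproteins carrying those sugars get digested. Its disulfides might keep fragments together, which is my best reason for hope, but even an intact molecule washes out if it has no anchor. With hours of digestion and several water changes, I think escape probably wins, although results on this lectin's retention differ between labs. Longer exposure would not recover that dye, and no-primary controls would not warn me of its loss.

Even surviving lectin would outline glia and axons as well as dendrites, making automated assignment difficult. I only need major dendrites, and I know MAP2 fills those shafts. An antibody against it would use the same retention chemistry as my mitochondrial label. What I cannot justify is committing all twelve animals to one batch before seeing that work.

So I will budget for weak, workable TOMM20 and no usable lectin outline, although that loss is likely rather than certain. I will use MAP2 from a different host species for segmentation, and take one spare old-mouse section through expansion and the segmentation software first. I will book a short session for that now, with the main booking afterwards for two-channel water-immersion stacks, young and old interleaved, at the settings that section establishes.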